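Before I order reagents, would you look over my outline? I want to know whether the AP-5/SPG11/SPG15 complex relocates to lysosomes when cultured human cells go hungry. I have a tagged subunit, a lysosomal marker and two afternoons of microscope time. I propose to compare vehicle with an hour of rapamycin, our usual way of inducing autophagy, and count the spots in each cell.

Add a starved group, because rapamycin will point you the wrong way. In cultured human cells, starvation draws this complex onto lysosomes, while rapamycin or Torin1 strips it to below fed levels.

Treat three sets together for 1 h at 37°C. Leave one fed with vehicle, give one 200 ng/ml rapamycin in medium, and wash one three times before starving it in PBS with calcium and magnesium. Order an mTOR antibody and stain with it alongside your subunit. Base your conclusion about hunger on starved versus fed counts, and present rapamycin as its own perturbation.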